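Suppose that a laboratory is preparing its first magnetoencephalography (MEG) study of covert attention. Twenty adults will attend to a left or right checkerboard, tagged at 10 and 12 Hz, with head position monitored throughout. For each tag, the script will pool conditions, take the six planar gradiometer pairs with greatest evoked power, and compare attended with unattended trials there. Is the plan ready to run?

Notice that the sensors are chosen for one property, strength, and then tested for another, sensitivity to the task. Strength is a good guide if the task turns the whole pattern up evenly. If activity instead extends into new territory, the greatest change may fall on sensors that ranked poorly.

The six pairs will probably lie opposite their checkerboard. Pooling protects them against circular selection, but any modulation elsewhere is discarded, so a real attention effect could be reported as weak or absent.

In EEG, attention to lateralized flicker can alter the response ipsilateral to the stimulus despite a contralateral peak. Broadening of the response is a possible, untested reason, and contralateral gain is also seen. MEG weights cortical sources differently, so a similar displacement here is a suspicion to check.

The script should be revised before use. Compute each participant's attended minus unattended power at every sensor pair, separately for each tag, and apply a cluster-based permutation test to the entire helmet. Use a cluster-forming threshold of p < .05, neighbours that cross the midline, and at least 1,000 random sign flips of whole participant maps, correcting for two tags. Then plot the attended, unattended and difference maps together. Simple gain should give a difference resembling the response, whereas a displaced difference would suggest that the six pairs were badly placed.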